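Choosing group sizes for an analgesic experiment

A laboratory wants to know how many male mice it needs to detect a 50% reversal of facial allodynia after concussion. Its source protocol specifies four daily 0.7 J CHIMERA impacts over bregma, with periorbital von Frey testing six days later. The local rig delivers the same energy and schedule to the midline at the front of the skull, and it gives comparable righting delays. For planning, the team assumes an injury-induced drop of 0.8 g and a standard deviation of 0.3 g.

A quick calculation gives about nine mice per group, but it assumes a deficit these mice may never develop. The source protocol strikes bregma. About 5 mm farther forward, the same impacts can leave thresholds near sham, giving even an excellent analgesic almost nothing to reverse. Comparable righting delays offer no protection, since loss of consciousness can occur without measurable trigeminal sensitization.

Work out the group size in this order.

1. Establish where the piston lands by inking its tip. Reposition the head using external landmarks until the mark is centered over bregma. This matters more than any statistical refinement.
2. Pilot sham and bregma groups, adding the forward site at equal energy if it remains a candidate.
3. Fit threshold = sham mean + site effect. Estimate the difference between sites directly, with a confidence interval, instead of comparing two significance verdicts.
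4. Check grimace around day five and trigeminal ganglion Egr1 around day seven. Brain Gfap, Aif1 and Cd68 are insufficient alone, because forward impacts also provoke glial responses.
5. Take a cautious estimate of the drop, D, at the chosen site. A drug reversing a fraction f produces a difference of fD.
6. For 80% power at a two-sided 5% level, use n ≈ 16s²/(fD)² per group, where s is the standard deviation. Add a few animals for small-sample error and losses.

With the team's assumptions, n = 16 × 0.09/0.16 = 9. If forward placement makes D only 0.1 g, the same formula demands 576 per group. The practical remedy is to correct the position.

Evidence for the site difference is sparse and covers males at a single testing time. Repeat the pilot for females, other energies or other devices, and do not assume that forward impacts are painless.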